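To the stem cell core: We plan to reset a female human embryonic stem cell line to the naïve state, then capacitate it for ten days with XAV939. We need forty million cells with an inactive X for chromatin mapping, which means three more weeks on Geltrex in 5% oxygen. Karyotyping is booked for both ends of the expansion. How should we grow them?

Reply: Chromosome gains and losses are the usual fear after resetting, but your karyotyping covers those. We would look harder at the gap between creating a state and using it. A new state can fade as cells divide, and the conditions that established it aren't necessarily the ones that preserve it.

Your inactive X has to last three weeks, and the tempting medium is XAF (XAV939, Activin A and FGF2), which continues the Wnt inhibition. Yet silencing erodes faster there than in E8, for unknown reasons. Expect about a quarter of cells to be eroded by harvest, against a tenth in E8, diluting the very marks you want to map. By seven weeks, XIST disappears in XAF but persists in E8. The evidence is limited to one line, so monitor yours.

Bank cells when capacitation ends, transfer the rest to E8, feed daily, and harvest as soon as you have enough. At baseline and harvest, combine H3K27me3 staining with RNA-FISH for XIST and XACT. Don't reject cells for biallelic XACT alone, since a newly inactivated X can retain it. Count them as eroded when both the XIST cloud and the H3K27me3 domain are gone.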